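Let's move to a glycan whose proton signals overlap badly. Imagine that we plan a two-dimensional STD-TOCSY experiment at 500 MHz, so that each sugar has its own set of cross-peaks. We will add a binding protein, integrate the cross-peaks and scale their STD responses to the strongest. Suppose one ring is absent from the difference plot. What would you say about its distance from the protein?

I hope you would say nothing yet. We are still subtracting one spectrum from another, and a peak missing from both tells us nothing about saturation. Yet our scaling will happily award 100% to a survivor.

The example to remember is human galectin-4. At 800 MHz and 308 K, it broadens the internal galactose of linker-bearing lacto-N-neotetraose enough to abolish its STD signal, despite fiftyfold excess ligand. That doesn't tell us whether our 500 MHz experiment is affected, so we look.

Run plain 1D proton spectra of the glycan by itself and at the STD ratio. Use one buffer, one temperature and one field, and no relaxation filter, because that would suppress the broad signals you are seeking. Lay one over the other. Do particular resolved signals broaden markedly or vanish only with protein? Then distrust every percentage for that protein. A serviceable alternative is to flag those protons as probably binding and flag clear STD separately. When marked selective broadening is absent, go ahead and use your scaled map.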